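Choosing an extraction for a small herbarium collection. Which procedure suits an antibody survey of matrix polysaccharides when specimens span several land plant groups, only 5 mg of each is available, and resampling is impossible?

Use a scaled-down sequential extraction with CDTA followed by NaOH, and spot the extracts on nitrocellulose. This usually gives pectin-rich and hemicellulose-rich fractions while using very little material. Rehearse first on expendable dried plants from the same groups.

1. Reserve 2 mg of each specimen and ball-mill the other 3 mg in a preweighed tube. Stay in that tube throughout to limit losses.
2. Wash with 70% ethanol until colourless, then with chloroform and methanol (1:1), then acetone. Dry and weigh the residue.
3. Shake for two hours in 50 mM CDTA, pH 7, at about 50 µl per mg. Centrifuge and collect the supernatant.
4. Repeat with 4 M NaOH containing fresh 0.1% sodium borohydride, which limits degradation. Neutralise before storage, and freeze the extracts and pellet.
5. Spot 1 µl in duplicate at three fivefold dilutions, including standards and a no-primary membrane, since brown extracts can mimic signal.

Probe both fractions for pectins and hemicelluloses, since spikemosses release pectin mainly in NaOH, and some tissues release hemicellulose in CDTA. Alkali strips methyl and acetyl esters, so judge esterification from the CDTA fraction only. JIM5 can still detect homogalacturonan in NaOH extracts, so keep it on both, paired with LM19 for the unesterified form.

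Microarray printing is better for dozens of antibodies, while ELISA gives finer comparisons. If a specimen reads weakly, cellulase digestion of its pellet may release more material.

Record specimen age, organ and any preservative treatment, handling older sheets as potentially mercury-treated. Report blanks as not detected, because extractability differs among plant groups.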